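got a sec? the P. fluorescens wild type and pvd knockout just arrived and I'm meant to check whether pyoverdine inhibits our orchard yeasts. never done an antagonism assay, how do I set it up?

Use a spot assay on King's B agar, with and without 100 µM ferric chloride. Wash overnight cultures, adjust to OD600 0.1, and spot 5 µl of each strain well apart. Grow for 48 hours at 25 °C, then check that only the wild type fluoresces on low iron.

Gently overlay with 5 ml of 0.7% agar in the matching medium, cooled to 42 °C, containing about 100,000 yeast cells per ml. Measure zones from the colony edge after two or three days. Run three independent cultures and yeast-only controls. If colonies smear, streak the yeast beside them instead.

A wild-type zone that shrinks with both the knockout and iron supports a role for the pyoverdine pathway. Pyoverdine often inhibits by withholding iron, but both controls could also remove another antimicrobial that depends on that pathway. To show that pyoverdine is the inhibitor itself, test it purified, at the levels your wild type makes, against its iron-loaded form.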